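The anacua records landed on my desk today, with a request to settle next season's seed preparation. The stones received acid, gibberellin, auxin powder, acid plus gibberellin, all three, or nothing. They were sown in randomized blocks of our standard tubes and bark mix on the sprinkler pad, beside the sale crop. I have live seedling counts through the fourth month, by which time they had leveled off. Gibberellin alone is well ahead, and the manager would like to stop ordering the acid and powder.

A hard stone, a win for hormone alone and a proposal to abandon scarification make me pause. That pattern can mislead when it comes from closed dishes. There the hormone stays against the seed and everything remains wet, which may explain why the order sometimes flips in irrigated soil and a losing combination comes out on top.

So where did these counts come from? They came from our own tubes and mix, under the sprinklers that water the crop. Whatever leaching and drying production imposes has already acted on these seeds. The full combination had its chance under those conditions, and counting went on long enough to catch slow emergence. I have no change of setting to worry about.

I can therefore read the ranking as it stands. I will model live seedlings out of stones sown as binomial, with terms for treatment and block, and report the differences with confidence intervals. Provided the lead is as clear as it looks, I will write up the gibberellin soak as our procedure and tell the manager to cancel the other supplies.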